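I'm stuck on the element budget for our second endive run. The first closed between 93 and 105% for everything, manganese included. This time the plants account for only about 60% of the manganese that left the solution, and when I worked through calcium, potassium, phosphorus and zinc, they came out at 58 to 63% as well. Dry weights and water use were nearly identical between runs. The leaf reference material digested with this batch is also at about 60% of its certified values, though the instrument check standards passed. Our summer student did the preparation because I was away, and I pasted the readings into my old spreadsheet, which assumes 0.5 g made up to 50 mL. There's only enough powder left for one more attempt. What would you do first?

I'd ask the student what mass, final volume and dilutions they used before touching the powder. A uniform shortfall that includes the reference material suggests a scaling error: 0.3 g entered as 0.5 g gives exactly 60%.

1. If the bench records differ from your spreadsheet, enter the actual values. If the reference then recovers at 90 to 110%, you're done.
2. If they match, check the flasks and pipettes used, then rerun fresh dilutions of any leftover digest, spiking one to check for signal suppression.
3. If it's still low, suspect incomplete digestion or transfer losses. Digest only reference material and a blank until recovery is good, then use your powder.

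Don't simply divide by 0.6, because the error may vary among samples.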